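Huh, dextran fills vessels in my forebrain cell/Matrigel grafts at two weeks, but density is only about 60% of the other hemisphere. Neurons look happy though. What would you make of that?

That sounds like a healthy graft whose vasculature is still catching up. Intravascular dextran shows that the vessels have connected to the host circulation, and immature forebrain normally has a sparser capillary bed than adult cortex, so 60% at two weeks wouldn't worry me. Residual Matrigel can also lower the figure by adding area with few cells to supply.

I'd leave the protocol alone and measure again at four to six weeks, using the same tracer, circulation time and imaging depth. Compare vessel length per volume of cellular graft, since a few wide vessels can inflate area fraction. Density may well rise without ever matching the other side.

If you have spare sections, stain for CD31 or podocalyxin and see what fraction of vessels contain dextran. If most do, the network is simply sparse, whereas many empty ones suggest immature sprouts or poor flow. This needs lysine-fixable dextran, and transcardial perfusion can flush it out, so intravenous tomato lectin about five minutes before collection is handy for the next animals.

I'd only become concerned if density fell or the center stayed avascular, with pyknotic nuclei or cleaved caspase-3. In that case, try a thinner graft.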